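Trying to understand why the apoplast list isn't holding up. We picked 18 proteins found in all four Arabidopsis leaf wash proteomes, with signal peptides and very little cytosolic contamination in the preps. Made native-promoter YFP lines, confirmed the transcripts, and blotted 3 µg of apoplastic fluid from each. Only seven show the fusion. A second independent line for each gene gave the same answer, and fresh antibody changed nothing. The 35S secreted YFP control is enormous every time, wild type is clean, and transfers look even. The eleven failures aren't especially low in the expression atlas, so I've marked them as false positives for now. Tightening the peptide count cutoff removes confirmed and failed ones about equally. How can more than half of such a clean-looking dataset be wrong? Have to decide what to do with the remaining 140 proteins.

They probably aren't wrong. Your blot more likely misses them: mass spectrometry is sensitive, the 35S control doesn't establish your detection limit, and YFP can hinder secretion or be clipped off by apoplastic proteases. Relabel the eleven as unconfirmed and keep the 140.

1. Measure your miss rate by identically blotting native-promoter YFP lines for at least five known apoplastic proteins spanning your candidates' abundance and size. If only about half show, seven of eighteen is compatible with a good list, though the estimate is rough. If nearly all show, the blanks mean more.
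2. Compare MS intensities of the seven and eleven, since transcripts predict protein poorly. Blot a recombinant YFP dilution series, then load more fluid or enrich with anti-GFP beads.
3. Look for free YFP near 27 kDa, which suggests clipping.
4. Blot total extract and washed leaves for fusion retained in cells or walls. Imaging can mislead because apoplastic acidity quenches YFP.

To settle it, run targeted MS on wild-type washes for all eighteen plus a random twenty of the remainder, alongside total leaf extract and cytosolic markers.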